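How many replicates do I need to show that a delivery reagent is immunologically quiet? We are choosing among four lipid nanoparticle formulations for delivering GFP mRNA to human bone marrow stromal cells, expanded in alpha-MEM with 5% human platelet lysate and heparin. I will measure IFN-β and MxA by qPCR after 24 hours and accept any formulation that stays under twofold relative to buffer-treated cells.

Use at least three independent cultures, but check your baseline first. Platelet lysate can induce type I interferon signalling by itself, and replication will not reveal that. Fold change is 1 + signal/baseline, so a fivefold higher baseline would turn a sixfold response into a twofold one. An irritating formulation could then look nearly quiet.

This evidence comes from one glioblastoma line and one lysate used with heparin, so test whether it holds in stromal cells. Grow parallel cultures in lysate, 10% fetal bovine serum (FBS), and FBS plus heparin for two or three passages, as a starting guess. Simply reducing lysate to 2.5% may leave signalling active.

At equal density, measure unstimulated IFN-β and MxA, calculating 2^(−ΔΔCt) against the FBS buffer control for every medium. Also blot phospho-STAT1 and total STAT1, and check responses to interferon and transfected poly(I:C).

If lysate raises the baseline, rank formulations in one FBS lot once its baseline is low and stable. If both baselines are low and responses are similar, keep your medium.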